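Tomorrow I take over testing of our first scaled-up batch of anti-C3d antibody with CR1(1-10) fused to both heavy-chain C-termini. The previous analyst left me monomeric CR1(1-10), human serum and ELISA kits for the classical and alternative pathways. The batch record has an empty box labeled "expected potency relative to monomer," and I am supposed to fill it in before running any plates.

I should split that box in two, entering about 6- to 12-fold for the alternative pathway and about twofold for the classical pathway. Each value means monomer IC50 divided by fusion IC50, measured on one plate in moles of whole protein. Writing "two" for both would ignore the extra grip that paired CR1 units probably gain on clustered C3b, a synergy that classical assays lack. Twofold in the alternative assay would actually make me suspect clipping. These figures come from one protein family, so I will refine them with verified batches.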